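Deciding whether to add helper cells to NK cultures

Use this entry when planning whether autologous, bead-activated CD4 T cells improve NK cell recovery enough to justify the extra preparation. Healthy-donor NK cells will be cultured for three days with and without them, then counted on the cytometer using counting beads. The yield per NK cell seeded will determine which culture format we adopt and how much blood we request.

The yield calculation needs a count of all the NK cells. Following this co-culture, CD3 staining appears on roughly 5–40% of them, and weak CD4 staining is common. Counting only CD3−CD4− events understates recovery in mixed wells and inflates the blood request for that format.

1. Assess the purity of the NK isolate. Residual T cells would be labelled in the next step and could enter the count.
2. Label the NK cells before adding any T cells, using 5 µM CFSE for 10 minutes at room temperature, followed by a wash. This is the essential step, because the dye keeps the two populations clearly distinguishable at harvest.
3. Count after washing and seed equal numbers in both formats. Cells lost during labelling then do not count against yield.
4. On day three, collect each entire well and disperse aggregates. NK cells left in clumps will be missed by the singlet gate.
5. Stain for viability, CD56, CD3 and CD4, and add a known number of counting beads just before acquisition. Handle all tubes alike to keep washing losses comparable.
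6. Count live, CFSE-positive singlets in both formats, accepting CD3-positive and CD4-dim events. Rejecting them would bring back the undercount. The reason for this staining is unsettled, but the count does not depend on knowing it.
7. Record separately any events whose CD4 signal equals that of the T cells. They are suspected doublets or contaminants and should not be scored as single NK cells.
8. Calculate NK cells recovered as (NK events ÷ counting-bead events) × counting beads added. This corrects for acquiring only part of the tube. Divide by NK cells seeded to obtain the yield.
9. Compare yields within donors, since donors differ in baseline recovery. Choose the format from these paired values, divide the number of NK cells required by its yield, and request enough blood to seed that many.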